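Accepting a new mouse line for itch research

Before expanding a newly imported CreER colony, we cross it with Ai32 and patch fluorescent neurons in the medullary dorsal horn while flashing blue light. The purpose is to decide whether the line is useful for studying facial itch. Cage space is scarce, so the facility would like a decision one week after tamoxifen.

An early verdict could discard a useful line, because light responses can remain subthreshold well after fluorescence appears.

1. Keep the animals for at least three weeks after dosing, since opsin probably builds slowly.

2. Compare peak currents across dates, using 500 ms flashes at −70 mV. The suggested delay comes from one spinal driver and may differ here.

3. Score spike success from rest at 0.1, 2 and 10 Hz, because cells that fail quickly repeated flashes may still serve for slow stimulation.

4. File the usable rate with the illumination and preparation, as it may not transfer elsewhere.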